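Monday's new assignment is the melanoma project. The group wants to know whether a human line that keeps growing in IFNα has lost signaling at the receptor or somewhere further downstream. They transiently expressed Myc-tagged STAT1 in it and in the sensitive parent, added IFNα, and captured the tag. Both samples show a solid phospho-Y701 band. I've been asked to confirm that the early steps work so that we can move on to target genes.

What does that band actually tell me? Some kinase reached STAT1. When STAT1 is overexpressed, that can happen without type I interferon signaling, so a line with a badly weakened pathway could look just like its parent. Capturing Myc would bring the background along with the protein.

I shouldn't assume this is happening, either. The evidence is narrow and mostly qualitative, and tagged STAT1 reports signaling faithfully in some human lines. The reason for the difference is unknown, so I need a pilot.

I'll begin with the most informative experiment: untransfected parent and resistant cells, with and without IFNα, blotted for their own STAT1. I'll also obtain an IFNAR1 knockout of the parent to show what receptor failure looks like. That may answer the whole question.

If we still need the tag, I'll step the plasmid down toward native expression, or try a weak inducible construct. All three lines get treated and untreated wells, with untransfected and empty-vector controls. I want a level where the parent responds clearly and the knockout shows little signal. Lower expression isn't a validated cure, so those lanes must decide.

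Next I'll blot the input lysates, scoring tagged and native STAT1 separately. Myc is small, so resolving them may require a larger tag. I won't trust the native band as an internal control, since it can also become phosphorylated in transfected cultures.

For each lane I'll calculate R = phospho-Y701 / total STAT1, and then induction = R treated / R untreated. The parent should be far above one and the knockout around one.

Finally, I'll trace any resting signal. If empty vector produces it and receptor loss removes it, secreted interferon is likely. If it climbs with STAT1 dose and remains without the receptor, overexpression is likely. Both could contribute in the parent.

I'll recommend moving downstream only if the resistant line shows an interferon-dependent rise comparable to its parent's.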